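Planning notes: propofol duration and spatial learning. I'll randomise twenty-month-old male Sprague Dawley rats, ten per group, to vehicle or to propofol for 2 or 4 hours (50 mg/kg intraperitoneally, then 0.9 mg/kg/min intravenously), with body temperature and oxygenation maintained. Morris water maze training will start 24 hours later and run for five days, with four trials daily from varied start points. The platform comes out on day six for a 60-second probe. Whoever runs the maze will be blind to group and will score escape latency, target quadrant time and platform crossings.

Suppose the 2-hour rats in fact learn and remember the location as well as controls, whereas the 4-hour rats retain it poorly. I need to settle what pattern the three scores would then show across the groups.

Latency and crossings depend on swimming ability as well as memory, so could the 4-hour rats simply be slower? Propofol wears off within hours, even allowing for age and a long infusion, and training starts a full day later. Temperature and oxygenation are maintained, and there is no surgery beyond venous access. Any residual sluggishness would fade early in training, while the probe comes about six days after anaesthesia. Quadrant time also depends little on speed. Motor effects are therefore unlikely to shape the pattern.

All groups should start with similarly long latencies, since none knows the location. Rats that remember will improve from day to day and then concentrate their probe search where the platform stood. Rats that forget will carry less forward overnight and search more widely.

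I expect the vehicle and 2-hour groups to overlap, with falling latencies, target quadrant time well above the chance level of 15 seconds, and repeated crossings. The 4-hour group should show longer latencies on later training days, quadrant time nearer 15 seconds and fewer crossings.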